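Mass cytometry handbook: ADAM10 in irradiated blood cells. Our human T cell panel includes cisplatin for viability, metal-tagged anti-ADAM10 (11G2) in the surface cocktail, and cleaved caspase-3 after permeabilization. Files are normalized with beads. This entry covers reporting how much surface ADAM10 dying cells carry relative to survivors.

1. Label this channel "11G2 epitope accessibility." Apoptosis can nearly erase staining while ADAM10-dependent shedding rises, probably because exposed phosphatidylserine pulls the epitope against the membrane. Beads cannot correct that.
2. Add an antibody against another extracellular epitope. Validate it against surface biotinylation and knockout cells, since it might also be hidden.
3. For each antibody, divide apoptotic by live signal in cisplatin-excluding cells, subtracting each population's background first.
4. Compare ratios, because unchanged abundance is unproven. A much lower 11G2 ratio supports masking, while matching decreases support real loss.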